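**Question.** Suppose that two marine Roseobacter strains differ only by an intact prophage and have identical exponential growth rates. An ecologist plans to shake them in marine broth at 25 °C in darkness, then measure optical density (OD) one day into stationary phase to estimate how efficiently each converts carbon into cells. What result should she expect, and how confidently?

**Model answer.** The design infers production from the stock left at one late moment. This works only if losses are small or equal. A latent killer inside one population undermines that assumption, since it may be silent during growth and active afterwards.

Here only the lysogen faces that extra loss. If its prophage becomes lytic, carbon already built into cells will spill into the broth, and she will underestimate conversion efficiency.

She can expect either similar readings or a lower one for the lysogen, with no reliable size. E. coli K-12 shows why. With the O104:H4 outbreak Stx2a phage, normal growth in inducer-free LB can give way to an early stationary-phase crash, leaving some 10-30% of the parent's final OD, probably through induction. With the Stx2a phage 933W, uninduced release can be undetectable. Neither case predicts a marine phage.

She should follow both curves from inoculation to harvest. In each medium, she should also determine phage copies per chromosome by qPCR in the exponential starter and final whole culture. A decline accompanied by many more copies would favour induction, whereas a lower, steady plateau with unchanged copies would favour a metabolic cost.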